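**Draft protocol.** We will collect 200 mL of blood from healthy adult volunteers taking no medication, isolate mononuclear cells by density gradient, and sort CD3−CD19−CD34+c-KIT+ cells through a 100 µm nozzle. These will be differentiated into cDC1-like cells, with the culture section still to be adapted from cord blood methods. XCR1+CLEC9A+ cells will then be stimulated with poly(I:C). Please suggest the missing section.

**Comments.** Adapting that section means assuming that a shared surface phenotype implies shared culture needs. It may not, and conditions that nourish one source can be inadequate for another.

Your volunteers will provide non-mobilized progenitors, only about 15,000 per 100 million mononuclear cells. These may not expand in cytokines alone and can grow weakly on OP9/OP9-hDLL1, leaving too few to stimulate. Direct plating with human bone marrow mesenchymal stromal cells (MSCs) replacing parental OP9 can raise live yield about tenfold, to roughly 100 times input, and enrich for cDC1-like cells. The MSCs presumably help them proliferate. Experience elsewhere is mixed, hence the last step.

1. A day ahead, irradiate MSCs at 16 Gy and OP9-hDLL1 at 30 Gy.
2. Plate 2,250 MSCs and 750 OP9-hDLL1 per round-bottom well in IMDM with 10% fetal calf serum, antibiotics and 50 µM β-mercaptoethanol.
3. After 24 hours, rinse gently and add 1,000 freshly sorted progenitors.
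4. Supply FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 ng/mL each), IL-7 (1 ng/mL) and M-CSF (0.5 ng/mL). Renew half every six to seven days.
5. In the first run, include OP9/OP9-hDLL1 wells, and compare XCR1+CLEC9A+ counts on days 14 and 21 before scaling up.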